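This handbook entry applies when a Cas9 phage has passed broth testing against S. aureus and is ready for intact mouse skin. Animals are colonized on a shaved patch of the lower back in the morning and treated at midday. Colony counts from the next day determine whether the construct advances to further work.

A quick test in buffer can wrongly reject a working construct, even at 500 phage per bacterium, because the liquid lasts only about 15 minutes.

1. Combine 10 µL of phage with about 40 µL of antimicrobial-free hydrogel, because Cas9 expression probably requires hydrated cells.
2. Coat the patch and keep it moist for the broth killing time, since adsorption alone may not suffice.
3. Compare against non-targeting phage in identical gel, because moisture affects growth.
4. Include both phages in buffer initially, as the evidence favoring gel is still slim.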